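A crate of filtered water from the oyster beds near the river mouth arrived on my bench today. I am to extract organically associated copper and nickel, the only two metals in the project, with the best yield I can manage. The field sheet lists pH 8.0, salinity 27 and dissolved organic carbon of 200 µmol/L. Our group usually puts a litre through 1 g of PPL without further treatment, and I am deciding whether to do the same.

Had these bottles come from the freshwater reach, I would take them to pH 2. There, acid improves the retention of organic matter enough to outweigh dissociation, roughly doubling the copper and nickel collected.

The salinity here is 27, however. For these two metals, the benefit is gone by about 17, and natural pH recovers as much or more. Cobalt would generally still favour acid, but nobody has asked for it. Our usual approach stands.

I will reserve aliquots for carbon and total dissolved metals, condition the cartridges, and load each litre slowly at its own pH. The 0.2 mmol of carbon is well within capacity. Then I will rinse out the salt as usual, dry with nitrogen and collect at least 5 mL of methanol eluate in a weighed vial. An evaporated aliquot, redissolved in 1 M nitric acid with rhodium and sonicated, will go for ICP-MS alongside the blanks. I will describe the results as copper and nickel extractable by PPL at natural pH.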